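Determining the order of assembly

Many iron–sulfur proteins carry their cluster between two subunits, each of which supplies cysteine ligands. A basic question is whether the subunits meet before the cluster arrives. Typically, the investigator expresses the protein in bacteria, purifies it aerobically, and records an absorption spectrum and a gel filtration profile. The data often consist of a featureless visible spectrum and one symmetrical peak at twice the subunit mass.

Such results arise in two ways. The subunits may have an interface of their own, or their empty cysteines may have picked up a colorless metal, such as zinc, from cells or buffers. Both kinds of dimer survive reductant, so accepting the peak at face value can double the apparent apo size.

Three tests distinguish them. Begin with strong chelation, using 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0, for a night at room temperature, and compare elution with an equally concentrated untreated control in degassed, reducing buffer. Next, size a correctly folded mutant with alanines in place of the bridging cysteines. Lastly, remove the chelator and rebuild the cluster overnight without oxygen, supplying 5 mM DTT and up to twelve equivalents each of ferric chloride and sodium sulfide. Desalt and rerun promptly.

Monomers after chelation and mutation, with colored dimer restored only in the wild type, show that cluster binding drives assembly. Persistent dimers favor a true interface, provided metal removal is verified. This reasoning rests on narrow in vitro evidence, and measuring metals before and after treatment checks it directly.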